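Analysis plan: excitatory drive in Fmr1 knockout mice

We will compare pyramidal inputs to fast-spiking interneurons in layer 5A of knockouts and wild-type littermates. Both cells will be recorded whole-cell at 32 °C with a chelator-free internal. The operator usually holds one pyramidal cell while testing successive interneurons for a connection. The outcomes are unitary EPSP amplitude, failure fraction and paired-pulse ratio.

Genotypes will be compared at matched times from break-in, logged separately for each cell. At the corresponding rat synapse, presynaptic dialysis appears to raise release, roughly doubling EPSPs within half an hour. Averaging whole recordings could therefore turn longer partner searches in one genotype into apparently stronger synapses.

That time course applies at room temperature and may differ in mice, so we will first follow untreated pairs of each genotype for 50 minutes, evoking two spikes every 10 seconds. Five-sweep averages, normalised to the final ten minutes, will define the plateau. Growth with fewer failures and a falling paired-pulse ratio (mean EPSP2 / mean EPSP1) will suggest increased release.

If responses drift, we will keep the interneuron for at least 45 minutes and patch a new pyramidal partner, then do the reverse in separate experiments. The cell whose replacement restarts the drift will set time zero.

Early and plateau outcomes will be reported separately, and any genotype difference checked in both. Access resistance changes above 15% will exclude a recording.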